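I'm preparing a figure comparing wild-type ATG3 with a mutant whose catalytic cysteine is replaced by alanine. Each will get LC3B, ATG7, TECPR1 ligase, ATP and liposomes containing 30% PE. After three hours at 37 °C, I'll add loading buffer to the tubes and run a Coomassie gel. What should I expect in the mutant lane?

You are disabling a late step, leaving the earlier chemistry running, and judging the outcome by how far a band travels. Wherever different species cover the same distance, removing the famous one can leave the signal standing. Pharmacologists meet this with an oligonucleotide drug that elutes from plasma at albumin's size even when there is no albumin, perhaps because similarly sized proteins bind it.

So expect no lipidation, but don't be surprised by a fast band. Taken at face value, it would suggest that your mutant retains activity, or is contaminated with wild-type enzyme.

The likely occupant would be AMPylated LC3B. ATG7 makes this soluble intermediate from LC3B and ATP without help from ATG3, and it can run exactly where LC3B-II does. Its amount depends on your conditions.

Before the loading buffer goes in, spin at roughly 180,000 × g for 30 minutes and promptly remove all the supernatant. Equalise the fraction volumes, load them side by side, and divide the fast pellet band by the total LC3B. Use a no-ATG3 comparison, because a no-ATP lane lacks both products. The mutant should match it, with any fast band above background confined to the supernatant.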